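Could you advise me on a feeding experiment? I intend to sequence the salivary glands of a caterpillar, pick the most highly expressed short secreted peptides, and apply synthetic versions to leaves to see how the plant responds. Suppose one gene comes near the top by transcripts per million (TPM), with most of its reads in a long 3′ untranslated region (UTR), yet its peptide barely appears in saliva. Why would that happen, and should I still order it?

TPM includes UTR reads, so they can lift a gene to the top even when its coding sequence (CDS) is thinly covered. That pattern, with scarce peptide, is established for a pair of ant venom genes. Nobody knows where the extra UTR reads originate. Most likely TPM overstates the RNA that encodes peptide, although coding RNA could be plentiful and poorly captured, with the peptide scarce or hard to detect for another reason.

For your caterpillar, confirm the gene's boundaries and calculate mean UTR depth over mean CDS depth. Do likewise for well-expressed transcripts with comparable total and UTR lengths in the same library. If they are equally lopsided, tackle library bias first. If yours stands out, exclude mismapping. This comparison reveals an imbalance without choosing between those explanations.

Then try ordering all candidates by aligned CDS bases per base of CDS, and present that beside TPM. It is not guaranteed to track peptide better. Assay saliva by calibrated, targeted mass spectrometry, and order this peptide as a major component only if that measurement supports it.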